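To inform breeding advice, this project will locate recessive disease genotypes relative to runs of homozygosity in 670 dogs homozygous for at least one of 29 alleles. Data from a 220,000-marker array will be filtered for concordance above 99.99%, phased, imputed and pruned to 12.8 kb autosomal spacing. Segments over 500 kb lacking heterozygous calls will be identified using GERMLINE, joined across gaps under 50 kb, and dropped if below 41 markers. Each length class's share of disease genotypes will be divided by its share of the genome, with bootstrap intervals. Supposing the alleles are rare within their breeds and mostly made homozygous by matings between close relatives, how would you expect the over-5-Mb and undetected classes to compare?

An allele made homozygous through a recent common ancestor has passed through few meioses, so it sits in a long shared tract. For parents that are half-siblings or first cousins, that typically means roughly tens of megabases. A rare allele seldom meets itself by other routes.

The main thing I would check is whether the calling method could distort this. False heterozygous calls can split long tracts, but 5 Mb holds about 390 markers, so an error rate of 0.01% gives only about a 4% chance of an interruption, and your gap joining should repair most of those. The 41-marker minimum corresponds to about 525 kb, so choices of threshold or algorithm mainly shuffle segments between the short and undetected classes. To reverse the comparison, the caller would have to miss most tracts containing hundreds of homozygous markers, which is implausible at this density.

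I would therefore expect the over-5-Mb class to be clearly enriched, with a ratio well above one, and the undetected class to be strongly depleted, with a ratio well below one. As a rough illustration, long runs covering 15% of the genome and holding 75% of disease genotypes would give 5, while undetected regions covering 70% and holding 7% would give 0.1. That would support advice against mating close relatives.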